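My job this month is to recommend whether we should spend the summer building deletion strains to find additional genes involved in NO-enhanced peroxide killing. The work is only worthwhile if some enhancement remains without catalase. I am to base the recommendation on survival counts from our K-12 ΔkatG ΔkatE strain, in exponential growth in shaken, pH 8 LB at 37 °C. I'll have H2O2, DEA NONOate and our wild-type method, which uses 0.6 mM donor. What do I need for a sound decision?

The routine move would be to reduce the peroxide for this sensitive strain and leave the donor alone. That would have me cancel the project on a false negative. Across 0.2–0.75 mM H2O2, the mutant is not sensitized by 0.6 mM donor, but it is by 0.06 mM. I need to bring both reagents down.

I can't say why the larger amount fails. Sensitization might level off while extra NO protects the cells, possibly by tying up iron. Alternatively, the vehicle or decomposition products might dampen killing. My recommendation needn't depend on either idea.

First, I'll find a peroxide concentration that prevents growth without killing, beginning at 0.5 mM.

Second, I'll divide replicate cultures among no donor, 0.06 mM and 0.6 mM, each with and without peroxide. I'll dose once and plate at the start and at 45 minutes. Donor at 0.06–0.15 mM works under conditions like ours, but exposure depends on pH and how much gas escapes, so I'll settle the amount by titrating against survival.

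Third, I'll convert the counts to surviving fractions. At each donor level, the donor-only fraction times the peroxide-only fraction is my benchmark. The combination has to fall below it by more than the spread among replicates.

Fourth, given a low-dose effect, I'll check the pathway by deleting fre in this background. The known second route goes through blocked respiration and the Fre flavin reductase, and that deletion removes nearly all of the effect.

If neither dose sensitizes, I'll widen the range of both agents and sample at more times. Even then, I could report only that I detected nothing, which wouldn't exclude another target. If 0.6 mM does sensitize in our hands, we can keep it and proceed. If only the reduced dose does, I'll recommend building the strains, starting with fre, and assaying them at that dose.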